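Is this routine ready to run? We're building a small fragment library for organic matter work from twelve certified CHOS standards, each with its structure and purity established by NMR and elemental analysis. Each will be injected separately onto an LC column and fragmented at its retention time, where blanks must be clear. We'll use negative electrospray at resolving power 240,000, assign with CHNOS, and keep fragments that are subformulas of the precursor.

Best answer: Whenever a single peak is treated as a single substance, ask what else could be sitting there. Anything the instrument can't separate inherits the expected identity. In natural organic matter, even a symmetrical CHOS peak can include P-, Cl- or F-containing ions, and a subformula filter throws away the losses that would betray them. That's why such spectra are first matched against losses containing the omitted elements.

For that to happen, though, other compounds must enter the collision cell with your target. You have pure substances, identified without relying on mass, and delivered one at a time through a column. Each precursor's formula is already known, and its fragments must be made from its own atoms.

These are the conditions that subformula annotation was designed for, so go ahead. Calibrate normally, apply the filter at your usual tolerance, and store each annotated spectrum with its polarity and collision energy.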